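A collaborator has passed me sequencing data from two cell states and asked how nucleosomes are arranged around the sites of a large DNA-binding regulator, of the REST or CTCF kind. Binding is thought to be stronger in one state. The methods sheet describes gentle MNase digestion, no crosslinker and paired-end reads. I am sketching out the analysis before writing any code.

MNase reports protection without telling me which protein provided it. Sites bound by these complexes can leave roughly 122–137 bp intact, close enough to a nucleosome that my habitual 130–200 bp range might count the regulator itself.

Gentle digestion offers a way out, because many nucleosomes keep some linker. I can map the flanks from 162–188 bp, set aside 138–161 bp despite its familiar 147 bp cores, and treat 122–137 bp as a distinct signal.

These sizes rest on one protocol, and other groups' findings vary. My first plot will therefore show length against midpoint position in the strongly bound state. I will start the nucleosome window above where the central cluster ends, then hold it constant across equally digested samples.

I expect short fragments on the motif and long ones beside it. Even so, fragile nucleosomes could occupy the centre, particularly with CTCF. I will ask whether central H3 ChIP signal drops with harder digestion, and get factor ChIP from both states, before saying what sits there or what has left.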